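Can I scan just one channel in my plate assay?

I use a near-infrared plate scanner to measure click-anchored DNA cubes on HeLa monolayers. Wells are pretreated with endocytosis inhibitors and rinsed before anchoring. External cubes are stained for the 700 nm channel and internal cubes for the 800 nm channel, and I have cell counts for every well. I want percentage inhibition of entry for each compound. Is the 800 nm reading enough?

Best answer: Internal signal depends on how many particles attach as well as how readily they enter, and inhibitor pretreatment can reduce both. Click anchoring does not protect you from this. Expect both channels to dim, and scan both, or you may credit a compound with blocking cubes that never bound.

Subtract stained, cube-free blanks and divide by cell count. Then calculate S = treated / vehicle at 700 nm and I = treated / vehicle at 800 nm. The quantity 100 × (1 − I) describes the overall loss of internal cubes, whatever its cause. A compound probably hinders entry itself when I is clearly lower than S. When the two track each other, weaker attachment remains a sufficient explanation.

Spend one row on vehicle wells with graded cube concentrations. Their plot of 800 nm against 700 nm signal shows the uptake expected at each surface level, which need not be proportional. Convincing entry inhibitors fall below it.

This behaviour is not established for cubes on HeLa cells, so test attachment directly on a duplicate plate at 4 °C.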